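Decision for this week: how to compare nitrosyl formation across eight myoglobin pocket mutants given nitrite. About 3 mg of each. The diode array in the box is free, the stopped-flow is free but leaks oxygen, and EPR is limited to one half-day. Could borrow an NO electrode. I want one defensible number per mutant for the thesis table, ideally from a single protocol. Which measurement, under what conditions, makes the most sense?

I would measure the second-order rate constant for nitrite reduction by the deoxy protein, using the diode array in the box with excess dithionite. Dithionite recycles the ferric product, so you get a clean conversion of deoxy to nitrosyl myoglobin. Wild type reacts at only a few per molar per second, so hand mixing is adequate.

- Use about 5 micromolar heme in 1 mL of 100 mM phosphate, pH 7.4, at 25 °C. Make one batch of buffer, because the rate changes about tenfold per pH unit.
- Add fresh dithionite to about 2 mM, confirm the deoxy spectrum, and start with anaerobic nitrite in a stoppered cuvette. Check the pH afterward.
- Scout each mutant at 1 mM nitrite, then choose five concentrations, typically 0.25 to 5 mM, that give half-lives of about 20 seconds to ten minutes.
- Follow the loss of the deoxy Soret near 435 nm for four or five half-lives. Check the isosbestic points and fit a single exponential. Block the UV below about 380 nm to limit photochemistry.
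- Plot the observed rate against nitrite and report the slope with its uncertainty from three independent series.

Fifteen runs use about 1.3 mg, leaving enough for repeats. Run wild type each day, and halve the dithionite once per mutant to show that reduction is not rate limiting. State the pH, temperature and presence of dithionite in the table caption.

If a mutant is too fast, lower the nitrite while keeping at least a tenfold excess. If it is very slow, as distal histidine mutants can be, raise the nitrite or use initial rates. For a curved concentration plot, report the limiting slope at low nitrite and flag it.

Spend the EPR half-day confirming the product for wild type and any mutants with odd final spectra, using about 200 microliters at 100 micromolar. I would skip the leaky stopped-flow and the electrode, since oxygen disrupts the chemistry and ferrous myoglobin captures nearly all the NO.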